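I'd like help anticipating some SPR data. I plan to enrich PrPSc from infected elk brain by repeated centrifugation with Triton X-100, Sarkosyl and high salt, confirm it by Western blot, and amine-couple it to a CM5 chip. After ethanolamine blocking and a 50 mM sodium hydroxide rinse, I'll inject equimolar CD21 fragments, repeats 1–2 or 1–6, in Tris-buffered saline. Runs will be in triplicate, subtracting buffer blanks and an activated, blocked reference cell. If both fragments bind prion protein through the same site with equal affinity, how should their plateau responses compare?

SPR reports the mass bound near the surface, so the plateau depends on the number of occupied sites multiplied by the analyte's molecular mass. At equal molar concentration and equal affinity for the same site, your fragments will reach the same fractional occupancy, even below saturation. Each CD21 repeat has about 60 to 70 residues, making the fragments roughly 15 and 45 kDa before any tags or glycans.

Since the material comes from brain, I would consider whether co-purifying C3 fragments could capture CD21, which a blank reference cell would not correct for. To distort this comparison, they would have to supply a substantial share of the sites and favour one fragment. Detergent, high salt and the alkaline rinse should strip or inactivate much of any complement, although covalently attached C3d could remain. More decisively, C3d binds repeats 1–2, which both constructs contain, so any residual binding would scale with mass in about the same way. It bears on proving that prion protein is the ligand, but given the binding you specify, it leaves the predicted ratio intact.

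Repeats 1–6 should therefore plateau at about three times the response of repeats 1–2, for example roughly 90 RU against 30 RU, with the exact ratio set by their actual masses. Dividing each reference-subtracted plateau by the fragment's molecular mass should give approximately equal values.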